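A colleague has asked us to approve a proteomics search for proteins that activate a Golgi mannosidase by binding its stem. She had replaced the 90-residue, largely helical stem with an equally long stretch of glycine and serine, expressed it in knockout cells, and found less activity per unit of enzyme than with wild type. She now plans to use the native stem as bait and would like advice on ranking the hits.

The search assumes that activity requires the stem's sequence, which she has not yet shown. Ninety flexible residues can reach more than twice as far as ninety helical ones, and an overlong linker can cost activity just as a short one can. Before booking the proteomics, she should compare linkers of about 5, 50 and 90 residues with wild type and interpret the most active. The intermediate is the best bet, though not a certainty. If any rescues fully, her reason to seek an essential stem-binding activator disappears.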